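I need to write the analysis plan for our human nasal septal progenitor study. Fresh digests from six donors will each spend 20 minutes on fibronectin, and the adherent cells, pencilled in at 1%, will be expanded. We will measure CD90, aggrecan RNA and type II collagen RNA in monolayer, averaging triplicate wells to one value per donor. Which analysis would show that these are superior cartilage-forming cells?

The stock objection is that wells aren't independent replicates, but averaging by donor answers it.

What bothers me is that the group gets its identity from how it was collected, and is then assessed alone. If the collection method admits common cells, no statistics on that group can reveal that it is unremarkable.

Our 1% could really be about half the digest, since that many septal cells can bind fibronectin so quickly. After expansion, their growth and CD90 can look like those of unattached or unsorted cells. Even higher aggrecan RNA needn't mean more matrix, where they have shown no advantage over unsorted cells. I could be certifying a superiority that doesn't exist.

So the analysis needs attached, unattached and unsorted cultures from every donor, at one passage. Other groups get mixed results, so I'll report our measured attachment, while reserving flasks for up to 70%. Markers will be read before and after culture. Collagens I and II and three-lineage differentiation will be shown donor by donor for all three, given the contradictory findings on collagen and on unattached cells' multipotency. The primary test will be glycosaminoglycan content after 21 days in alginate, attached against unsorted, paired within donor.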